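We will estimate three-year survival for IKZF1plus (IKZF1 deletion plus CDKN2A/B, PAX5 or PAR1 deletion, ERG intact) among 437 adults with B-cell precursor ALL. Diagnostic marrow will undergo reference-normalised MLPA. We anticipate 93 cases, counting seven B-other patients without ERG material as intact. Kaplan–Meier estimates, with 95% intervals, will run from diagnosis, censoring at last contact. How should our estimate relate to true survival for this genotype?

Let's start with the seven patients whose ERG status we are assuming. Any who carry an ERG deletion don't belong in IKZF1plus, and because that deletion tends to mark favourable disease, including them would push our survival estimate up.

How far could it move? Suppose, for illustration, that true three-year survival is 45% and ERG-deleted patients achieve 85%. If all seven were misclassified, we would add 7/93 of that 40-point gap, or about three points. But ERG deletions occur in only a minority of adult B-other cases, so we would more plausibly misclassify none, one or two, shifting survival by less than a point. With 93 patients, our 95% interval will be roughly ten points either side, and somewhat wider with heavy censoring. Even the extreme case sits well inside that.

We might also worry that MLPA misses deletions in small subclones or samples diluted by normal cells. To matter, the missed patients would have to be both numerous and different in outcome. Diagnostic ALL marrow is usually rich in blasts, and IKZF1plus is conventionally defined by MLPA, so we have little reason to expect much distortion.

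We should therefore expect our Kaplan–Meier estimate to approximate true three-year survival for IKZF1plus adults treated as these were, with sampling error dominating the uncertainty. Any upward bias from the ERG assumption is probably under one percentage point. We can proceed as planned, state the assumption, and show the estimate for the 86 fully typed patients alongside it.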